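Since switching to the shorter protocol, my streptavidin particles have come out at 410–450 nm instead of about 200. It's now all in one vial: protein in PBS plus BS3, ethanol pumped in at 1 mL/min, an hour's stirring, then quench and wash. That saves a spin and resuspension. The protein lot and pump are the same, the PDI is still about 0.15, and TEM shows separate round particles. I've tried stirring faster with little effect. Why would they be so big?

The likeliest cause is having BS3 present while the particles form. It starts linking streptavidin before the ethanol arrives, then probably makes otherwise reversible contacts between growing particles permanent, so more crosslinker can mean more growth. That can give larger, uniform spheres, which fits your TEM, your PDI and the small effect of stirring.

The surest fix is to restore the spin and resuspension: desolvate without BS3, pellet, sonicate into PBS and then crosslink.

You may be able to keep the single vial by adding BS3 last, though it could still bridge particles while the ethanol is present. Pump in the ethanol, stir for 10 minutes, then add your usual dose, freshly dissolved in a little water. Crosslink for an hour, quench with 20 to 50 mM Tris for 15 minutes and wash.

The next possibility is the hour in ethanol. If your old spin removed it before crosslinking, the particles now have much longer to grow, so try quenching after 20 to 30 minutes. Salt is the other candidate if you previously desolvated from water or weaker buffer, since PBS screens the repulsion that limits growth. In that case, go back to that medium or try 2 to 5 mM phosphate at pH 7.5 to 8.

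To tell these apart, run three small vials with BS3 added first, added last and omitted, keeping the ethanol addition time the same. Measure by DLS just after addition and at 15 and 60 minutes. Dilute in matching ethanol and buffer, because unfixed particles can redissolve in water, and enter that mixture's viscosity, as using water's can roughly double the apparent size. If only the first vial is large, the order is responsible. If both BS3 vials are large but the third stays small, remove the ethanol before crosslinking. If the BS3-free vial starts small and grows, it is the time in ethanol, and if all three start large, look at the salt.

If you still can't reach 200 nm in one vial, lower the BS3 dose or halve the protein concentration. Before adopting a revised method, check that the particles survive overnight in PBS and still bind biotin, since both depend on the extent of crosslinking.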